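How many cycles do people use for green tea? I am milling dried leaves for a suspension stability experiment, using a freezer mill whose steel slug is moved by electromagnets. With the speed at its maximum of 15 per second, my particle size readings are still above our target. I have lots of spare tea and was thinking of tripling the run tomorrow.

Try slowing down first. These mills can grind best at a middling speed, sometimes roughly halving the diameter, whereas a longer run at maximum may just stall or even coarsen the powder.

Keep the tea mass and grinding time constant, and size separate batches made at 8, 10, 12 and 15 per second. Take whichever speed comes out finest, and only then lengthen the run until improvement stops. This pattern is not well established across materials, so repeat the best speed and its neighbors with more tea.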